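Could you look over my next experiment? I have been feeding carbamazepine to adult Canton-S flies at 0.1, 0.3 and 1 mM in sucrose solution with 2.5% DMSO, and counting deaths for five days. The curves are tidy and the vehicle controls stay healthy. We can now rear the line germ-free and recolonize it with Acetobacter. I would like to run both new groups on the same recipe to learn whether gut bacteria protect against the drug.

Change the recipe first, bringing DMSO down to 0.25% or less. At 2.5%, the solvent alone can kill germ-free adults within days, even when conventional flies tolerate it. Those deaths would look just like the loss of bacterial protection you hope to detect. Adding a solvent-free group would expose the trouble, but would not give you back a usable dose-response curve.

1. Remake the stocks. Divide each final dose by the solvent fraction, 0.0025. Your doses need 40, 120 and 400 mM stocks, added at 25 µL per 10 mL of feeding solution.

2. Check that the 400 mM stock dissolves completely before you filter-sterilize it. If it does not, reduce the top dose, disperse the drug directly in the food, or validate a different vehicle. Use more DMSO only after testing that amount in germ-free flies.

3. Run a five-day pilot in germ-free adults, comparing sucrose with and without 0.25% DMSO. Count males and females separately, since a chemical's lethal concentration can differ about twofold, with either sex the more sensitive.

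4. Use the lowered level at every dose in all three groups. This means repeating the conventional curves, which is how you keep them comparable.

5. Give each group both a vehicle control and a plain sucrose control. The Acetobacter flies need their own pair, because recolonized flies can fare worse than germ-free ones even at 0.25%.

6. Read those controls first. If vehicle survival falls behind plain sucrose in any group, reduce the DMSO and repeat. Otherwise, measure the drug's effect against each group's own vehicle control, then compare the effects between groups.

The evidence behind these levels comes from a single strain and sets no exact threshold, so let your controls decide whether 0.25% suits your flies.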